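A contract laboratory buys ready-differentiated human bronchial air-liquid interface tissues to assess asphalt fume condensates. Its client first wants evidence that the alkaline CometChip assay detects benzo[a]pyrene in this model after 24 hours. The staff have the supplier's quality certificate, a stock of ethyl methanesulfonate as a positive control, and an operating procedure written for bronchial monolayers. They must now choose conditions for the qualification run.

**1. Should the staff adopt the conventional 1 mM hydroxyurea and 10 µM AraC?**

They should begin at a quarter of that, with 0.25 mM and 2.5 µM beneath the tissue for the whole day. These drugs stall repair so that bulky adducts register as breaks. Full strength suits monolayers, but it damages DNA in vehicle-treated differentiated tissue and makes an increase harder to see.

**2. What would justify their final concentrations?**

Published support is slim, so they should make three successive twofold dilutions of the conventional mixture and test these alongside full strength and none. Each condition receives either vehicle or about 0.57 µg/cm² of apical benzo[a]pyrene. They should keep a mixture that exposes the damage, leaves controls around 20% tail DNA, and neither weakens the barrier nor raises lactate dehydrogenase release.

**3. Would a positive ethyl methanesulfonate result prove that the weaker mixture works?**

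It would not, because that compound produces comets with or without inhibitors. The evidence they need is a benzo[a]pyrene response that depends on the inhibitors, with each arm judged against its own vehicle.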